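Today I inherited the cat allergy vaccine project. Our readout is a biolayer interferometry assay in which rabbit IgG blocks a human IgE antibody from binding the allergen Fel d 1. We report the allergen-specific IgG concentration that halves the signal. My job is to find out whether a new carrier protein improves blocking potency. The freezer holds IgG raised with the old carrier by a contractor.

Running the contractor's IgG on the same sensors would control the instrument, but carrier and cohort would still change together. Identically vaccinated cohorts can differ two- to threefold in potency per microgram. That rests on limited growth inhibition evidence, so I should check it here.

I will randomize one rabbit batch among both carriers and negative controls, immunize them together, and compare carriers only within that batch. The contractor's IgG gets rerun separately. If it reproduces its old values yet differs from my fresh old-carrier group, I will suspect a cohort or lot effect.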